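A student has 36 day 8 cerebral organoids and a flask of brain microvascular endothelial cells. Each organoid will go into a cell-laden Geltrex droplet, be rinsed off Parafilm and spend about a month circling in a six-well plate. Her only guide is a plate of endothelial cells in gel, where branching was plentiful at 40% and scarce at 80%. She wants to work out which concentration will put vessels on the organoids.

Reading 40% off the plate, or compromising at 60%, would give droplets too fragile for the job. Final vessels require two events: the droplet survives handling, and its cells connect on the tissue. The plate measures neither. Survival is already borderline at 60%, setting a lower bound. Connection can happen after degrading gel deposits cells on the growing organoid, so poor branching within gel does not exclude 80%. Near 95%, vessels become sparse and discontinuous. Hence start at 80%, using 20 µL Geltrex plus 5 µL cell suspension. These bounds are thinly documented, so check droplet survival and organoid networks at neighboring concentrations.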